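When does a second opinion add nothing? Two programs may assign a freshwater bacterium to the same wrong genus because both start from one slightly faulty sequence alignment. Resampling the data leaves that fault in place as well.

Similarly, two different stains can both show nothing in a blood culture that later grows yeast. A possible reason is that each examines a tiny drop, which scarce or clumped cells may never enter. Both pairs of tests seem to share a point of failure.

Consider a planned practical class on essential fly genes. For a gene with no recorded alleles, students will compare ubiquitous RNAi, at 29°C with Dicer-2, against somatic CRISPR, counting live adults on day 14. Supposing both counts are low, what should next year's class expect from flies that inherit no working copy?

Both results rest on one ambiguous observation, so agreement invites more confidence than it earns. The head count corresponds to the alignment or the drop, although here two unrelated injuries could probably lower it. Students may expect death and find healthy flies.

The outcome cannot be predicted, because RNAi and somatic CRISPR can share a generic phenotype that nulls lack. Before calling the gene essential, count trans-heterozygotes of two sequenced deletions at the same temperature, inverting vials before eclosion. If they are normal, repeat each treatment in nulls and wild types. Compensation predicts protected nulls, and continued losses indicate an artifact.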